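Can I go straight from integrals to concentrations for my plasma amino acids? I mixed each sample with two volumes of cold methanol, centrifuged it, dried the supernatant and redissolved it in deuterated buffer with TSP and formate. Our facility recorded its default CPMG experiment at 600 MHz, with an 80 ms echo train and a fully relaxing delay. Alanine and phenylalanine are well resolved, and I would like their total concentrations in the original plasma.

Yes, you can. CPMG integrals understate totals when protein is in the tube, because rapid binding removes signal and broadens what remains. That is when a correction based on excess linewidth is useful.

Your methanol step precipitated the protein and released reversibly bound metabolites before acquisition, so there is no binding loss to correct, and TSP is a suitable reference. Divide each metabolite's area per proton by TSP's area per proton, remembering that TSP has nine. Multiply by the TSP concentration, then account for your aliquot and reconstitution volumes. Check extraction recovery as you normally would.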